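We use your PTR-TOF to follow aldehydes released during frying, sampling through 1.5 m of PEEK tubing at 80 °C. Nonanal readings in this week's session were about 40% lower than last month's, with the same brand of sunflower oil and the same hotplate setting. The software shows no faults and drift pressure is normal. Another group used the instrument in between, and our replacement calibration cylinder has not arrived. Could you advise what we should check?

Please check first whether the other group changed the settings. Compare drift voltage, drift temperature, E/N, water flow, reagent ion mode and detector voltage with last month's files, and restore any differences. Nonanal fragments readily, so a higher E/N can lower its signal at normal drift pressure without raising a fault.

Your existing data offer the quickest test. Compare m/z 143.14 with fragments at 125.13, 83.09 and 69.07, remembering that other aldehydes contribute. A shift towards fragments suggests changed reaction conditions. If most compounds fell, check the primary ion isotope at 21.02, mass calibration and transmission settings, then optimise the detector voltage.

If mainly heavier aldehydes fell or respond slowly, suspect the inlet. Confirm the flow, check for leaks and unheated fittings, and replace the PEEK if oily. Raising it to 100 to 120 °C helps if the fittings allow.

If all that matches, the emissions may really differ. Repeat with fresh oil, measuring its temperature and fixing the inlet position and ventilation, since the same brand and hotplate setting don't guarantee the same conditions.

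Until the cylinder arrives, evaporate a known amount of fresh nonanal solution into a measured nitrogen flow as a daily check, and treat comparisons between sessions as provisional. If the drop remains unexplained, send us a raw file from each session.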